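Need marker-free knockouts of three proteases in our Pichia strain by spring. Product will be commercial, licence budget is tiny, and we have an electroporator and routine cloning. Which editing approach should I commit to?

I'd commit to homologous recombination with a recyclable Cre/lox marker. The foundational patents have expired, it suits your equipment, and three sequential knockouts should take about three months.

1. Build a cassette with Zeocin resistance and methanol-inducible Cre between lox71 and lox66, flanked by 1 kb homology arms. Leaky Cre can excise it in E. coli, so assemble it by fusion PCR.
2. Electroporate 1 to 3 µg, recover for two to three hours, and plate on YPDS with 100 µg/mL Zeocin.
3. Screen about 48 colonies for both junctions and loss of the coding sequence, since random integration is common. Include small colonies.
4. Induce with methanol for one to two days, streak on YPD, and confirm excision in Zeocin-sensitive clones by PCR.
5. Repeat, checking growth and titre each round, then sequence the final genome for rearrangements.

Order all the arms now. If targeting is poor, use two fragments overlapping within the marker. If your strain already resists Zeocin, use G418 or nourseothricin.

Each deletion leaves a 34 bp scar. If that is unacceptable, use pop-in/pop-out with mazF counterselection. MAD7 is faster once established, but get current commercial terms in writing, and expect Cas9 to need a paid licence. If you try MAD7, copy a coding sequence validated in Pichia with the host's Set7 nuclear localisation signal, since the usual SV40 signal tends to give few mutants. Check your host and vector terms too, as they may restrict commercial use.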